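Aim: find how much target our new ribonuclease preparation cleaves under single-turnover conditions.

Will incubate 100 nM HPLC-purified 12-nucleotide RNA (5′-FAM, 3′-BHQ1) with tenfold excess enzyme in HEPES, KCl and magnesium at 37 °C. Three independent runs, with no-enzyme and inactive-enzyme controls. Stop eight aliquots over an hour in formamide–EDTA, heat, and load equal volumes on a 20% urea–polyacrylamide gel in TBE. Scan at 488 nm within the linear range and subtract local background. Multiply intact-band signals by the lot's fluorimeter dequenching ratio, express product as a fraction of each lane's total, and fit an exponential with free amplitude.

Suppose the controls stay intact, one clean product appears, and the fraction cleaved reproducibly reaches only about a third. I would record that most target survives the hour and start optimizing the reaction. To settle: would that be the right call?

Taking product as a fraction of lane signal works naturally for radiolabelled RNA, where a molecule gives the same signal before and after cutting. This substrate brightens when FAM separates from BHQ1, so a correction is needed. What troubles me is that the factor comes from a fluorimeter, while the bands are measured inside a urea gel. Quenching depends on dye contact and the distance between the ends. Urea disrupts contact and changes the chain's conformation, so intact RNA may be considerably less quenched in the gel. Multiplying by the solution ratio would then exaggerate the surviving substrate.

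As a rough illustration, suppose the ratio is thirty in solution but only three in the gel. Intact RNA would be overcounted tenfold, and a reaction that was about 83% complete would read as one third. The error would repeat in every run, and the controls would still look intact. A free amplitude would absorb the distortion without flagging it, while the fitted rate could also be biased.

Other explanations seem less pressing. One visible product is expected because only the FAM-bearing fragment fluoresces. Formamide, EDTA and heat should stop a magnesium-dependent reaction and release bound RNA, and continued cutting would raise the apparent yield anyway. A mostly inactive preparation or a resistant substrate population could produce a real plateau despite tenfold enzyme excess, but I cannot infer either from this calculation.

I would hold off recording that most target survives, because I am fairly sure the correction risks understating cleavage, although its size is unknown. My one change is to recalculate survival from the existing scans, dividing each uncorrected intact-band signal by that of the equally loaded no-enzyme control on the same gel. This compares the same molecule in the same environment and needs no dequenching factor. If about two thirds remains, optimization is justified. If the intact band has largely disappeared, the enzyme is already cleaving most of the target.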